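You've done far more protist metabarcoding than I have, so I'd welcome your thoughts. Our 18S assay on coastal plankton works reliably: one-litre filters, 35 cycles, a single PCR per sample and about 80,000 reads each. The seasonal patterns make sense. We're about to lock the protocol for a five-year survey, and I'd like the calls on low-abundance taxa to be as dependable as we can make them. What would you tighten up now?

I'd add replication first, because a single PCR detects rare templates partly by chance. Run three separately indexed PCRs per sample and call a taxon confidently when it appears in two, keeping single detections as tentative.

Also try 25 to 30 cycles, if yields allow, to reduce bias and chimeras, which can pass filters as rare taxa. Use unique dual indexes, with field, extraction and PCR blanks and a mock containing rare members to set your detection threshold.

Higher fidelity needn't mean fewer chimeras, and 16S enzyme rankings may not hold for 18S, so compare your polymerase with another on that mock, counting chimeras against its known sequences.

Before locking the protocol, compare triplicate filters on a few dates. If filters disagree much more than PCRs do, collect more water or duplicate filters. Extra depth only helps if rarefaction curves are still climbing.

Run the old and new protocols side by side once, and archive DNA at −80 °C so you can bridge later reagent changes.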